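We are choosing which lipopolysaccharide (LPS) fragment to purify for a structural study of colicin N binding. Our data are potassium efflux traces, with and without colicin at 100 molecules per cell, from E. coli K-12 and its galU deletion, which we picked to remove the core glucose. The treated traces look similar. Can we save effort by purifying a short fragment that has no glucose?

That choice depends on whether the glucose was really absent.

Efflux begins when colicin finds a receptor. If a cell has N LPS molecules and a fraction f retain the sugar, a dose of D molecules per cell meets fN/D receptors per colicin. With N near a million and D equal to 100, a hypothetical f of 1% leaves a hundredfold excess. The response can therefore stay high until f is tiny.

GalU only supplies UDP-glucose, so its loss need not make f zero. WaaG attaches the first glucose, so deleting it does. Growth tests cannot settle the matter, because both mutants look partly sensitive.

Run the waaG deletion alongside your strains for seven minutes, in at least three independent runs. Zero each trace at addition and calculate:

R = (mutant treated slope − mutant untreated slope) / (parent treated slope − parent untreated slope).

Use initial slopes, and expect R near zero for waaG. If so, keep glucose in your fragment. Residual receptor in galU is plausible but unproven, so examine its LPS too.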